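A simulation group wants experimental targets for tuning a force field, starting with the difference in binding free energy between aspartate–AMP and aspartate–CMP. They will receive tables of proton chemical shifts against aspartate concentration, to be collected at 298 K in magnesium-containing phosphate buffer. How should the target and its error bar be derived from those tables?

Ordinarily one would take a Kd from one proton per nucleotide and calculate ΔΔG = RT ln(Kd,AMP/Kd,CMP). But AMP's protons disagree under these conditions, with H2 indicating tighter aspartate binding than H8, and CMP's may disagree too. Any threefold change in one Kd moves the target by about 2.7 kJ/mol.

Start from mass balance. For total nucleotide N and aspartate L, the bound fraction satisfies Kd = (1 − f)(L − Nf)/f, giving

f = [N + L + Kd − √((N + L + Kd)² − 4NL)]/(2N).

Under fast exchange, proton i appears at δᵢ = δ₀,ᵢ + Aᵢf, where Aᵢ is its limiting shift change. When Kd greatly exceeds N, f becomes L/(Kd + L). At low L, the slope is Aᵢ/Kd, so a straight trace cannot supply a free energy.

The model predicts identical Kd values across a molecule. Test this by fitting every resolved, nonexchanging proton alone, ideally at least two per nucleotide. Take noise from matched aspartate-free replicates, and plot log Kd with bootstrap limits against maximum observed change, marking saturation. The plot reveals whether discrepancies are confined to poorly constrained curves, but cannot identify their cause.

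If only small or near-linear changes deviate, or none do, minimize Σᵢⱼ[δᵢⱼ − δ₀,ᵢ − Aᵢf(Lⱼ)]² with one Kd. Sensitivity to Kd scales with Aᵢ, so larger shifts dominate, which an unfiltered average would not ensure. Such fits match independent measurements for cyclodextrins, although their accuracy for these complexes is not established. Bootstrap ΔΔG and quote the per-proton spread beside it.

If large, saturating changes conflict, the protons might sense different processes. Supply separate apparent values, and examine pH, magnesium and referencing.

Lastly, recalculate with each proton withheld. Where no well-constrained curve remains, record that one proton supports the value. Train the force field on a preference only if ΔΔG exceeds its uncertainty and keeps its sign through every informative omission. If the sign flips, label it probe-dependent, identify the proton, and obtain the target by another technique.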